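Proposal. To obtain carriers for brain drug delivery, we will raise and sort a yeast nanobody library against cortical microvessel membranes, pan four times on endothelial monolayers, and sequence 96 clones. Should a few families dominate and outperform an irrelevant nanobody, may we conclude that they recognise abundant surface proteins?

Review. Both selections identify the target by what is collected with it. Whatever accompanies a structure through collection is liable to be assigned to it, much as RNA in co-precipitated virus particles gets listed as the cargo of cell-released vesicles.

Here extracellular matrix can accompany both the membranes and the cultured cells. Your dominant families might bind matrix, and be advanced as carriers without recognising the cell surface at all.

Matrix binders can outnumber surface binders in such a library, and the proposed control cannot distinguish them. Please add subtraction on decellularized matrix from the same endothelial cells, for two hours at 4°C before every round, including the first. Collagen alone is probably inadequate. Track the fraction recovered on cells and on matrix, require a ratio well above one, and test each leading family on both.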